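Dear student,

Fluorescent dyes let us count how often two proteins bind in each of two orientations. Yet a dye can weaken one orientation, and together with a mild mutation erase it, although the labelled normal protein still shows both.

Likewise, a detection tag reveals the short peptide left by an early stop codon, but can inactivate it, possibly by spoiling its folding or binding. In both cases, an addition meant for watching a molecule changes what it does. Now consider your plan.

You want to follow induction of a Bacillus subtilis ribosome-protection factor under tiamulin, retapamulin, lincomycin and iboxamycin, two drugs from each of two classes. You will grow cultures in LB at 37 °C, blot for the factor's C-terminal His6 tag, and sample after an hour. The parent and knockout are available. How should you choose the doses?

Your protein also carries an addition, and passing one test won't show that its contacts are intact in another. Your tag corresponds to the dye, and changing drugs to introducing the mutation. The tagged end touches the ribosome, which may explain why it can cost resistance. For unknown reasons, tiamulin resistance can survive intact while retapamulin resistance falls eightfold. Doses borrowed from the parent could stop growth and look like failed induction.

So measure minimum inhibitory concentrations (MICs) for parent, tagged strain and knockout together, in twofold dilutions of all four drugs. Accept a partial loss if the tagged strain stays well above the knockout on each. Then build every dose series from its own MICs, including 1–5% for lincomycin, and check both growth and blots.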